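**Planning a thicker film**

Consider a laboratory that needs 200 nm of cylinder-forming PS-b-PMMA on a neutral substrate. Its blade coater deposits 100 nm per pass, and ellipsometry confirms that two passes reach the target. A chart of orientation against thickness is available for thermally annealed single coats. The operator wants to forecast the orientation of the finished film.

Read the chart at 100 nm, and then consider how two such layers would join. If each favors vertical cylinders, expect them provisionally to register and fuse into continuous columns.

The 200 nm entry can mislead because each coat apparently develops domains before the interface heals. Those domains hinder mixing, allowing the initial orientation to survive prolonged heating.

A buried interface may behave differently from an outer surface, and layering does not always favor vertical order. Verify the forecast by comparing cross-sections of one-pass and two-pass 200 nm films after short and long anneals.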